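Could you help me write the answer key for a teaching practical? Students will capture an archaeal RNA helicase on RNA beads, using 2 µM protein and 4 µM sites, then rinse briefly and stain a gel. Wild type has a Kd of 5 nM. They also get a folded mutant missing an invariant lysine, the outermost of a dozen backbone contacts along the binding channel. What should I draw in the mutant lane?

Most keys would show a faint band because the lysine is invariant, but that ignores the eleven remaining contacts and your high concentrations. Draw it about as dark as wild type, or slightly lighter.

Calculate the bound fraction as [S − sqrt(S² − 4PR)]/(2P), with P total protein, R total sites and S = P + R + Kd. Even at a Kd of 50 nM, about 98% binds. Brief rinsing should preserve most of that unless dissociation becomes much faster. Experience differs among laboratories, so run the practical yourself before printing the key.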